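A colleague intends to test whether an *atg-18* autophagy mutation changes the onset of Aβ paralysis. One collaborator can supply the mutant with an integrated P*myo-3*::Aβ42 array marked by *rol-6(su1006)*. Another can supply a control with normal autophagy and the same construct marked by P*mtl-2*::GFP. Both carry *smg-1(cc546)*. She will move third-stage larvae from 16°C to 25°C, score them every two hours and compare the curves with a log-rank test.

The schedule is fine, but the control needs replacing. Roller strains succumb later in this assay than their intestinal GFP counterparts, though this rests on bench experience and its cause is unsettled. The delay could make *atg-18* seem protective, or conceal a real worsening. A log-rank test cannot tell which difference between the strains produced a gap.

The most useful change is to give mutant and control the same marker. She should ask the first collaborator for the parental Roller strain, which also matches the array's insertion site, and run that pair together several times.

She should then compare Aβ 24 hours after upshift by loading 20 μg per lane, probing with 6E10 and dividing each whole-lane signal by total protein. Unequal amounts would leave altered sensitivity confounded with altered Aβ abundance. Similar amounts are reassuring for that time, although induction could still differ earlier.

Crossing the mutation into the GFP strain would later show whether the effect runs the same way there. For now, she should request the Roller parent and use it as her control.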